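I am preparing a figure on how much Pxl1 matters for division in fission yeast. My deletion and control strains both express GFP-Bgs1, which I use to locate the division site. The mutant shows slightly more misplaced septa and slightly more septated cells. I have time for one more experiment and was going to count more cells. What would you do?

Spend that time on strains with untagged Bgs1. GFP-Bgs1 eases both defects in pxl1Δ, and reportedly benefits another ring mutant, so extra counting would probably just sharpen an underestimate.

Score Calcofluor-stained control and deletion cells, each with and without the fusion. Put the untagged mutant-minus-control difference in your figure. Subtract it from the tagged difference, and read a negative result as rescue. Constructs may differ, and the evidence comes from only one. If you cannot get the strains, name the background and say that Pxl1's contribution is probably larger than measured.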